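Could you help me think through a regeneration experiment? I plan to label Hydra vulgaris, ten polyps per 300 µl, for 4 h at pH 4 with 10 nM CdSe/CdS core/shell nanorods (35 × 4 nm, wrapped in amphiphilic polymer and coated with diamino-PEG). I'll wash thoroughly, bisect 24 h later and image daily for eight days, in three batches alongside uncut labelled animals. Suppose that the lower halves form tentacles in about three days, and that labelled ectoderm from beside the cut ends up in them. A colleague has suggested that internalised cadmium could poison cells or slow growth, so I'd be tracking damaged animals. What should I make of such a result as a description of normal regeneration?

You could reasonably take it as normal regeneration, with existing ectoderm beside the cut being recruited into the new tentacles.

Cadmium would matter if enough dissolved to disturb that process. The CdS shell contains cadmium too, but it is poorly soluble and wrapped in polymer, and exposure lasts only four hours, so release from retained rods should be slow. More tellingly, about three days is the usual time for healthy Hydra to form tentacles, whereas poisoned polyps typically contract, shed cells and regenerate late. Even slightly slower growth would hardly alter your conclusion, because head regeneration mainly remodels existing tissue and needs little cell division.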